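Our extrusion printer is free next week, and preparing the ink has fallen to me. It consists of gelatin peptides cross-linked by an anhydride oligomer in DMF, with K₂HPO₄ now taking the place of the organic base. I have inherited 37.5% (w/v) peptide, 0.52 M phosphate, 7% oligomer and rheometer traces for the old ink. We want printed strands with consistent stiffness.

The oligomer must go in last. Concentrated phosphate makes a precipitate in peptide solution, and combining everything together, or finishing with phosphate, risks cross-linking around undissolved material and producing weak, patchy strands. I will first mix 400 µL of peptide with 100 µL of phosphate, giving 104 mM, thoroughly for at least 30 s and until perfectly clear. Then I can add 500 µL of oligomer, vortex for 5 s and load promptly. This order is only lightly tested, so I will check my ink on the rheometer before printing.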